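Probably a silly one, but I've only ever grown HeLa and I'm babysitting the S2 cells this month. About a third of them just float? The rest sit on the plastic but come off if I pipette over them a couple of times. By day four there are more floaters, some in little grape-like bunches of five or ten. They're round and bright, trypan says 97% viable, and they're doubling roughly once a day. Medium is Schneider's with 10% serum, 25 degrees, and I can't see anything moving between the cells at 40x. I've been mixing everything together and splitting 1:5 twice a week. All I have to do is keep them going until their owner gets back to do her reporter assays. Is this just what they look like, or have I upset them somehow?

That's just what they look like, and yours sound very healthy. S2 cells are only semi-adherent, so they sit loosely, come off with pipetting, and float more as the culture fills up, often in little bunches. Floating usually means trouble with HeLa, but round, bright cells at 97% viability that double daily are exactly what you want.

Mixing everything together is right too, since it avoids selecting for the stickier or floatier cells. A few habits will see you through the month.

1. Keep them fairly dense, because they dislike being sparse. Split at roughly 6 to 10 million cells per ml and reseed at 1 to 2 million, staying above about half a million. Your 1:5 twice a week is fine, but with daily doubling they may gain on you, so count occasionally and adjust.

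2. Carry some old medium over, as you do with a simple dilution, because it contains growth factors they've secreted. There's no need for trypsin, washing or spinning.

3. Leave them at 25 degrees in ordinary air, and bring the medium to room temperature instead of using the 37 degree bath.

4. Stick with the owner's serum lot and flask type, and avoid letting them overgrow, since such changes can shift her reporter responses. Jot down the split dates and ratios for her.

5. Keep the previous flask until the next split as a backup, and find out where her frozen stocks are.

The real warning signs are dull or granular cells, lots of debris, viability falling below about 90%, or growth slowing markedly. A dense flask can look hazy from the cells alone, so check under the microscope before assuming contamination. If they ever seem sluggish after a split, give them a couple of extra days and then split 1:2.

For the handover, set up an extra flask two or three days before she returns, so she has plenty of actively growing cells to transfect.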